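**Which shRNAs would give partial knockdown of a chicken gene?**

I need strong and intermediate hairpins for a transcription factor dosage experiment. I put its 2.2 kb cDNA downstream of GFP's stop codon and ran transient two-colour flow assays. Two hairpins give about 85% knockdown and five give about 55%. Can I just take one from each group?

Your intermediate group may contain strong hairpins. A reporter with 2.2 kb appended can read low, plausibly by ten to twenty percentage points, and binding farther from GFP tends to worsen the shortfall. Dead and exceptionally potent hairpins probably shift least, so the middle scores you need are the most doubtful.

Remeasure all seven on short targets. Subclone the regions they bind as individual 400–650 bp sense inserts, each immediately following the GFP stop codon, with sites close to that junction but retaining a few dozen native bases on either side.

Assay each hairpin on its own insert alongside untargeted red, running empty-vector and non-targeting controls per insert. At 48 hours, score each colour as percentage positive × geometric mean of positives. Calculate 100 × [1 − (G/G₀)/(R/R₀)], dividing the green and red scores by their matching empty-vector scores. Distrust hairpins that move red much.

Only then assign your groups. This bias has not been widely tested, and fragments can fold differently, so establish the final doses by measuring the transcript in chicken cells.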